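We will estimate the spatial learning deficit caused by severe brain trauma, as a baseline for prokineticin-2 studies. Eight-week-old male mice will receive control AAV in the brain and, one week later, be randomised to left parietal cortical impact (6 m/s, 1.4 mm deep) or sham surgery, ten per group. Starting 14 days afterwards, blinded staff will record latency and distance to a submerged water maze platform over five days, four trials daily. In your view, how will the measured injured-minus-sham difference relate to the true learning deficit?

I first want to know how large the learning signal should be. Mouse cortex is roughly a millimetre thick, so a 1.4 mm impact should damage it and the underlying hippocampus. As rough figures, shams might improve from 50 seconds to 15–20 over five days, while injured mice finish at 30–45. That gives me a late gap of around 20 seconds, or a twofold difference.

Could slower swimming produce that? Injured mice would have to swim at about half speed. Motor impairment after a unilateral impact is greatest in the first week, and swimming has usually largely recovered by day 14. Even a 10–15% slowing would add only two or three seconds to a 20-second swim. Distance is also being recorded, which largely removes this effect.

I also wonder about vision and wall-hugging, since both lengthen the path without necessarily reflecting poor spatial memory. The lesion may reach visual cortex, but the other hemisphere is intact and maze cues are large. I would expect a modest contribution beside the hippocampal damage. The tracks will reveal wall-hugging, and a few visible-platform trials afterwards would check for gross visual or motivational problems.

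Finally, I consider the trial limit, typically 60 or 90 seconds. Both groups will be near it initially, so averaging all five days dilutes the gap. It would seriously compress the later difference only if injured mice still timed out on most trials, which I don't expect after this much training with a unilateral lesion.

I therefore expect the measured difference to be a reasonable estimate of the learning deficit, with injured mice clearly worse and latency perhaps slightly exaggerating it. I would use the distance learning curves, especially days three to five, as the baseline and report swim speed alongside. Both groups receive control AAV, so that baseline suits the planned treatment studies.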